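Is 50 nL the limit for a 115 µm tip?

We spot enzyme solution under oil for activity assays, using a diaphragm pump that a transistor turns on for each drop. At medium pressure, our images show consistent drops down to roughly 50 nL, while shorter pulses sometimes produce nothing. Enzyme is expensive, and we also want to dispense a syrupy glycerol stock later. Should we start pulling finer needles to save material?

The volume in each image reflects only the part of the pulse when pressure was high enough to push liquid out. Ejection begins above 2γ/R, twice the interfacial tension divided by the meniscus radius. Your empty shots probably end while the pump is still building toward that value. A stronger drive gets there sooner and more reproducibly, so the same needle may manage about half your present volume.

Before changing tips, select the highest pressure and a 10 ms pulse, leaving the line unrestricted. Collect replicate drops, size them against a scale, and use V = πd³/6. Work downward in 1–2 ms decrements, stopping when dropouts return or variability climbs steeply. Adopt the briefest duration that stayed consistent and retest it on new drops. That check matters because the advice rests on little hardware and the explanation has not been tested directly.

Avoid extrapolating to long pulses, since full pressure can become unstable within a few tens of milliseconds. Medium pressure remains useful for larger doses, where it gives more linear control. Calibrate the glycerol stock separately, expecting a higher minimum and possibly reliable delivery only at full pressure.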